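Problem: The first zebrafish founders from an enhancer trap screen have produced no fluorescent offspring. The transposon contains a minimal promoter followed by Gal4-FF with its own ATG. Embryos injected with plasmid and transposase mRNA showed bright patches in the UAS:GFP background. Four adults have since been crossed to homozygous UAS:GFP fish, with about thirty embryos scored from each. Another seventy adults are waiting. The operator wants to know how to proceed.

Keep crossing the remaining founders, and score larger clutches. Founder germlines are mosaic, so an insertion may reach only a few percent of the offspring. Four small negative clutches say little about the screen.

The activator would be a suspect in a gene trap where Gal4 has no start codon. There it exists only as a fusion made at the host gene's level, and Gal4-FF can give no detectable lines, making Gal4-VP16 the better default. This cassette supplies its own ATG, so Gal4-FF is translated as a separate protein, an arrangement in which it works well. There is no reason to rebuild it.

Collect at least a hundred embryos per founder, including repeat clutches from the first four. Examine them on several days, because enhancers become active at different stages. Cross the reporter stock to an established Gal4 driver to confirm that it still responds. Raise positive embryos separately by founder and pattern, then outcross them to establish stable lines with the existing vector.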